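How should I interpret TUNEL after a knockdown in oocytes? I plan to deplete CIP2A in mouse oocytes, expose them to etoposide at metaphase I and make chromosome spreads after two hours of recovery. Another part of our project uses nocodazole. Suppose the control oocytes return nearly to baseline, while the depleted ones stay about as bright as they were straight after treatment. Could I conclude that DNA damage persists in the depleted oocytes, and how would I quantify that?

The signal you want to interpret is one that stays high, and you can take that as persisting damage.

The known trouble with TUNEL in this system runs in the other direction. When metaphase I oocytes recover from etoposide in nocodazole, the signal falls further than it does without the drug, even though a comet assay still shows substantial damage. Anyone claiming better repair from that low value would be misled. But missing some breaks cannot produce a bright signal, whatever the reason they are missed. TUNEL does stay high after CIP2A depletion, and the ordinary reading applies.

Here is how to quantify it.

1. Confirm the depletion, and handle the control oocytes in the same way with a control reagent.

2. For both control and depleted oocytes, collect undamaged, freshly damaged and recovered groups from the same batch. The undamaged depleted group shows whether the knockdown raises the baseline by itself.

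3. Spread and label all groups together. Include a slide without the enzyme to establish background, and counterstain the DNA.

4. Image at identical settings without saturating the brightest spreads. With the slides coded, outline the chromosomes using the DNA stain and record background-subtracted TUNEL intensity for each oocyte.

5. Within each replicate, use the group means to calculate the fraction of signal remaining as (recovered − undamaged)/(freshly damaged − undamaged). Do this separately for control and depleted oocytes, each with its own baseline.

6. Compare the fractions across independent oocyte collections, and plot the underlying intensities too, so that readers can see the starting damage.

In the outcome you describe, the depleted fraction would be near one and the control fraction near zero. If that holds across your replicates, go ahead with TUNEL as your evidence and report that damage persists after two hours in CIP2A-depleted oocytes.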